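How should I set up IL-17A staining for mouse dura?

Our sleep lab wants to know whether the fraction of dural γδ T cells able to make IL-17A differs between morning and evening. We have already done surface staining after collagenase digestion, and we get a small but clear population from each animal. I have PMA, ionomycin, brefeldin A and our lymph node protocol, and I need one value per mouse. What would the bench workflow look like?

Best answer: Copying the lymph node protocol could give you percentages based on a few unrepresentative survivors. Dural immune cells reportedly survive much worse when stimulated after dissociation, so stimulate the membrane whole and use the collagenase afterwards.

Peel each dura in ice-cold PBS. Give it 4 hours at 37°C and 5% CO₂ in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and working-strength brefeldin A. Then digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Keeping brefeldin A in the digest is sensible, though untested, because its block is reversible. Pipette firmly, filter at 70 µm and wash twice. Stain for viability and surface markers, then fix, permeabilize and stain IL-17A.

The survival benefit is one lab's unquantified observation, so try both orders on a few matched duras. Compare viability, absolute live γδ counts and signal above a whole dura given only brefeldin A.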